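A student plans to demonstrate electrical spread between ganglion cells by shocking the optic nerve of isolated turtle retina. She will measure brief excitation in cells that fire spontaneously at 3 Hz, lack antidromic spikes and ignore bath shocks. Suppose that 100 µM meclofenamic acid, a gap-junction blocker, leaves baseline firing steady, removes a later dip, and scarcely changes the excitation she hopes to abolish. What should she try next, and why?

Model answer: One would first suspect that the drug never reached the tissue, but the loss of the dip shows that it acted.

Her expectation rests on treating "not directly triggered" as equivalent to "relayed by the proposed route". There is room between those descriptions. An intense, synchronous input may shift the state of the elements under observation, so that they produce more output without receiving anything by that route.

Her controls address antidromic firing and current spread through the bath, but leave open whether a nerve volley makes ganglion cells temporarily easier to fire. They never established a network origin. If she raised the dose until excitation vanished, she might depress the cells nonspecifically and mistake that for proof of coupling.

Salamander retina shows the same split, with suppression blocked and excitation spared, and altered intrinsic excitability is a plausible contributor there. For turtle it is a hypothesis to examine.

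She should now investigate the two phases individually, using 100–200 shocks per condition. A separate treatment with 100 µM picrotoxin and 1 µM strychnine should remove the dip if it passes through inhibitory cells. She can probe excitability by raising potassium, replacing sodium, with the salamander value of 13 mM as a starting point. More excited cells across the whole recorded population, with an unchanged antidromic fraction, would be suggestive only, because potassium also affects the network. Meanwhile, she should report that coupling alone is unlikely to explain the excitation.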